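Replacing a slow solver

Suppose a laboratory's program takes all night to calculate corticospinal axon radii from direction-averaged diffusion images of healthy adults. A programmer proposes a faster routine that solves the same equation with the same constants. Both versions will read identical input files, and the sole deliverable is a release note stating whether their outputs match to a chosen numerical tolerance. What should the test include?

A direct comparison of the two programs is sufficient.

More is needed when an MRI radius is to be read as anatomy. In the healthy corticospinal tract, estimates from the spherical mean and the spherical variance differ systematically, even though each is repeatable. An anatomical project should therefore compute both in coherent segments and describe persistently different values as effective MR radii.

Here, the release note claims only that two routines solve one equation alike. Any shortcoming of the tissue model is shared by both, and a spherical-variance calculation would say nothing about whether the rewrite is faithful.

Fix the tolerance beforehand. Give both routines the same masks, diffusivities and pulse timings, and include small radii, large radii and noisy inputs. Calculate the absolute difference for every output and inspect the largest, since a high correlation can conceal an offset. Confirm that both flag the same invalid inputs. If the flags match and every difference is within tolerance, release the faster solver.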